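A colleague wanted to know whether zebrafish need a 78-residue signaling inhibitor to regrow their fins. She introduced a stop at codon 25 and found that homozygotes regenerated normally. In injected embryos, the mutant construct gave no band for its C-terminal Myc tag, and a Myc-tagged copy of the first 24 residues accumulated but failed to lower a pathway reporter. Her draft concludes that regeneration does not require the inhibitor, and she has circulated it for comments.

The conclusion is premature because neither embryo experiment measures the peptide these fish would make. Translation ends before the C-terminal tag, so the blot would be blank whether or not that peptide works. The tagged fragment is a different molecule, since Myc adds ten residues to just 24 and could spoil folding, binding or localization. Its band proves only that the fusion accumulates. Without the tag, the peptide might be fully active.

The essential revision is to compare the untagged allele with one that makes nothing.

1. List the possible products, including the first 24 residues and anything initiated at a later in-frame start.
2. Build a null that yields none of them. Remove all in-frame starts, delete the coding region while sparing overlapping genes, or use a stop at codon 2 if nothing can initiate downstream. Removing just the first start may leave a shorter protein.
3. Measure the reporter in parallel with wild type, the exact mutant with nothing fused to its peptide, the null and an empty control. Keep the RNAs as similar as possible so that transcript effects do not pass for peptide effects.
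4. Using normalized signals, calculate retained activity as (null − mutant)/(null − wild type). A value near zero supports loss of inhibition, and one near or above one indicates that inhibition survives.
5. Rely on the Myc fragment only if it matches an otherwise identical untagged construct. Moving or swapping the tag does not settle this.
6. Test regeneration in null fish. If they alone are defective, check for rescue by the untagged fragment. If they also regenerate, the inhibitor is dispensable under these conditions.

This concern comes from a single plasmid-expressed protein, so its frequency is unknown. For now, the draft should say that truncation at codon 25 caused no detectable defect, that the remaining peptide may be active, and that the requirement is unresolved.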